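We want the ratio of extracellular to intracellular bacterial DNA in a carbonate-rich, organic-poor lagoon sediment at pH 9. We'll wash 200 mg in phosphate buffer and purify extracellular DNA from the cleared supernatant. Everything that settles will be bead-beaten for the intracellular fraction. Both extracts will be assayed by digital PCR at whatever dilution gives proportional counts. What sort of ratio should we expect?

People usually fear PCR inhibitors, but your dilution rule takes care of those.

Both sides of your ratio can lose DNA to the sediment, but what I notice is that the intracellular side is also bead-beaten with it. Breaking cells among particles can forfeit more DNA than the particle-bound cells add, conceivably because it sticks to them or because some cells escape the beads.

For you, that would shrink the intracellular denominator. I can't predict the true ratio, but yours may come out too high, suggesting a lagoon dominated by free DNA. Other labs get mixed results here, so check before interpreting it.

Try separating the cells first. Remove the sediment at 500×g for 10 minutes after each of three washes, pool the supernatants, and collect cells at 10,000×g for 30 minutes, all at 4 °C. In a replicated pilot, spike the starting sediment with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. Compare lysis of the cell pellet, the solids and both, measuring every spike in the intracellular and extracellular fractions. If including sediment lowers cell-spike recovery, leave it out or extract it on its own.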